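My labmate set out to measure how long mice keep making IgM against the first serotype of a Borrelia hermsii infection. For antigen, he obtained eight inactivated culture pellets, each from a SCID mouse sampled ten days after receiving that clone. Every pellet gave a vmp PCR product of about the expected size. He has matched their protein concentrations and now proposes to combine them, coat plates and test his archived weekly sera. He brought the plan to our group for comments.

The antigen needs checking before he spends those sera. Gene conversion changes the expressed vmp whether or not antibodies are present, so most day-10 pellets probably contain variants alongside the founder. Antibodies against relapse serotypes could bind those variants and make the first response appear to last longer. The likeliest remedy is an earlier harvest. We recommended the following steps.

1. Type the original inoculum, and retain its DNA for every comparison.

2. Arrange a pilot with serial samples, and choose the earliest day that gives enough material of acceptable purity. Keep subsequent culture brief. Day 3 is a candidate borrowed from immunocompetent mice, and it still needs testing in SCID animals.

3. Amplify the expression locus separately from every pellet, old or new. Load digested and undigested products next to the reference. Suspect a mixture if additional bands accompany the founder pattern or fragment lengths total more than the amplicon, provided digestion was complete.

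4. Read the chromatograms for superimposed peaks, since a mixed sample can still match the founder best. Settle unclear cases by deep sequencing or by cloning the product. The chance of finding a variant at fraction f among n clones is 1 − (1 − f)^n. Five clones overlook a 20 percent variant about a third of the time, and about 60 give a 95 percent chance of finding a 5 percent variant.

5. Combine only material that meets the purity his ELISA needs, and verify its Vmp by immunoblot. If little passes, move the harvest earlier again, or reclone by limiting dilution and retype. Expanding cells without mice would also require typing.

The evidence behind this timing is confined to one strain, starting serotype and large dose, and the effect on serology is unmeasured. Because his question demands strict specificity, recombinant Vmp may be his simplest option.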